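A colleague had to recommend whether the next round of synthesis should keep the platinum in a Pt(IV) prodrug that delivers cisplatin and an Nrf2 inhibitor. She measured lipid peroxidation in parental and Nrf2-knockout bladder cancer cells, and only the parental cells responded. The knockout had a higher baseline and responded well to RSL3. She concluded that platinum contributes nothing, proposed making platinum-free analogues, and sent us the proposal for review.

The usual reasoning credits whatever disappears in a knockout to the deleted target, but it assumes that both lines receive the same active drug. This prodrug must be reduced to release either component. Nrf2 loss can lower SLC7A11 and cystine supply, so her knockout may have seen little free cisplatin or inhibitor. It could have a higher baseline at the same time, and RSL3 shows only that the assay was not saturated. She risks discarding the component that does the damage.

First, she should treat both lines with vehicle and matched doses of prodrug, cisplatin, inhibitor, and the free combination. Ligand-free Pt(IV) is no substitute for cisplatin, as it too requires reduction. A knockout response to cisplatin but not prodrug would suggest poor uptake or activation.

Second, she should report peroxidation baselines with fold changes and measure absolute glutathione, calculating depletion as 1 − treated/vehicle. These values are background only, because protein cysteines can reduce Pt(IV).

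Third, and most important, she should measure total cellular platinum and use LC-MS to quantify intact prodrug and released inhibitor in both genotypes at several times. Less release from comparable uptake indicates impaired activation. Comparable uptake and release, given her assay headroom, support Nrf2 dependence.

Fourth, she should add Nrf2-overexpressing cells, which probe the target without depriving the prodrug of reductants. A smaller but persistent response suggests partial dependence.

Impaired activation is still only a possibility, and groups differ on whether these drugs need glutathione. She can check hers by measuring uptake and release after buthionine sulfoximine treatment of parental cells.

The synthesis decision should wait. If the inhibitor alone reproduces the effect, platinum-free analogues are reasonable. If it lowers Nrf2 targets without raising peroxidation, it may be a sensitizer to platinum, and removing the metal could remove the activity.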